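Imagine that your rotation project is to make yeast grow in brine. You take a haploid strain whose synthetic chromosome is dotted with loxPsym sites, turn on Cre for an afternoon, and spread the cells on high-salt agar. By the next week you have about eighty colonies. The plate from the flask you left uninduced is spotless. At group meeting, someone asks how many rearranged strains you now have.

Answer "eighty," and you may be counting more unrearranged strains than rearranged ones. Your spotless plate tells you that induction mattered. It cannot tell you who survived inside the induced flask, where recombination killed or slowed cells and those that dodged it had the advantage. We don't know why such cells then withstand stress. As a loose guide, expect only about a third to be rearranged, though the evidence is thin enough that you must check.

So pick colonies at random and amplify across their loxPsym sites. Call the fraction showing changes p. Sequence some of the others, and call the fraction with hidden rearrangements q. Your answer is p + (1 − p)q, with counts and error bars.

Better still, make the cells show that Cre was active. Give them a cassette between opposed wild-type loxP sites that flips from expressing URA3 to expressing LEU2. Then leave leucine out of the salt plates, so each colony must pass both tests at once. You will get fewer colonies and far better candidates. Genotype those too, because flipping a cassette doesn't guarantee that anything else moved.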